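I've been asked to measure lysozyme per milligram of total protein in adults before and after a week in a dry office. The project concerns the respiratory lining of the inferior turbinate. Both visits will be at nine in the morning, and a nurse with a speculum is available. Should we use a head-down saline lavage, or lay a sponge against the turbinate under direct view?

Daily rhythms in secretion are the obvious worry, but the matching appointment times take care of that.

I would be trusting a collector's position to tell me whose secretion it holds. That can fail when the wanted tissue is scattered and recessed among other secreting surfaces. It is probably why a sponge in the olfactory cleft gives much less Bowman's gland marker per unit protein than a head-down lavage does: respiratory mucus swamps the olfactory contribution.

Here, though, respiratory mucus is what we want. The turbinate offers a broad, exposed stretch of it, with no hidden patch to miss. Pooling saline in the cleft would only draw in secretions from outside our question.

I'll choose the sponge, leave it against the turbinate for ten minutes at each visit, spin out the fluid, and divide lysozyme by total protein as usual.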